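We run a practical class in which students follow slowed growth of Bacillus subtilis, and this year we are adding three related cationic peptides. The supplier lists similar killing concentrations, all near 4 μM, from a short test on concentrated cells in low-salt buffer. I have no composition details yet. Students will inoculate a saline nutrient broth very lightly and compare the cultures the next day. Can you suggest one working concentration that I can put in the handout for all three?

There may be no single concentration that works. Similar killing in buffer says little about how well each peptide tolerates salt. A tolerant one, often hydrophobic and rich in tryptophan, may block growth near its listed 4 μM, because a light inoculum and overnight exposure compensate for the broth. A sensitive relative might need around 100 μM. A compromise of 40 μM could give clear tubes with one and little effect with another.

Prepare one plate before writing the handout. Dilute each peptide twofold from 100 to about 0.4 μM, using the class broth, inoculum and incubation time. Find where metabolic activity, measured by XTT, falls by 90%, and assign each peptide one quarter to one half of its own value. Do not reject a dose because it is below 4 μM. A tolerant peptide could well belong at 1 to 2 μM.

My rough figures come from limited work on yeast, so trust your plate over them. Repeat it alongside the class, checking for substantial but reduced growth and mostly intact membranes.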